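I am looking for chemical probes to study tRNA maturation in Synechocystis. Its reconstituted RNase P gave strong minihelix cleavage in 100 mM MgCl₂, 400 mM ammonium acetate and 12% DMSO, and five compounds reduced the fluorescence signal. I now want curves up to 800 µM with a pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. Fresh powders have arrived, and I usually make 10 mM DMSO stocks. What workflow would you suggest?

Before dissolving those powders, find out how much DMSO the mimic reaction can take in its own buffer. Measure initial rates at 0, 0.5, 1, 2, 5, 8 and 10%, divide each by the rate at zero, and accept only levels giving a ratio close to one.

Your screen cannot answer this, because tolerance depends jointly on enzyme, substrate and buffer. A bacterial RNase P that handles 30% DMSO with a minihelix in high magnesium and salt may handle only about 2% in the more native assay. These limits rest on few systems, so yours needs its own measurement. Then continue as follows.

1. Calculate the solvent you need as 100 × top dose / stock concentration. Your plan gives 100 × 0.8 mM / 10 mM = 8%, which is likely to inhibit. If your titration shows no loss there, keep DMSO.
2. Otherwise, concentrate the stocks or change solvent. Staying at 2% would take 40 mM stocks. If that is impractical, dissolve the powders in PEG 200 and try 10% final. Confirm solubility and repeat the solvent titration with PEG.
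3. Record a time course in the chosen solvent and take readings within its linear phase.
4. Run the curves with both matched vehicle wells and solvent-free wells. Normalizing to vehicle alone makes even a crippled reaction read as fully active.
5. Verify cleavage and inhibition on a denaturing gel, because compounds can alter fluorescence without affecting the enzyme.
6. Support each probe with direct binding and dose-dependent substrate displacement, and test whether it merely binds the substrate RNA.

Finally, rank the five compounds afresh. With substrate, buffer and solvent all changing, an IC₅₀ can move in either direction, sometimes by an order of magnitude or so.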